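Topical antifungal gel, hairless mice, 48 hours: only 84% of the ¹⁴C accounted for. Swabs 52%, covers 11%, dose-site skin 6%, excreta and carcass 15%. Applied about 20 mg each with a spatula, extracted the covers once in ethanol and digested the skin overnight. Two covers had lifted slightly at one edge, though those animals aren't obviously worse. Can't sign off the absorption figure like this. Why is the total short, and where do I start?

My best bet is gel left on the spatula, since just 3 mg of a 20 mg dose would explain nearly the whole gap. Check whether the dose was nominal or corrected for that residue. Next time, weigh the loaded spatula before and after, or count its rinse, and assay several gel portions for uniformity.

Next likeliest is incomplete extraction, because adhesive and dried gel can hold label through one ethanol wash. Soak the covers and swabs in water to swell the gel, re-extract with a good solvent for the drug, then combust the remains. Third is undercounting in the skin or carcass. Look for undigested fragments and spike an aliquot with a known activity. Digest further or dilute if needed. You also list no expired air. Depending on the compound, mice can exhale even a ring label as CO₂, and rat or oral data won't rule that out. The lifted edges are an unlikely explanation, as those mice are no worse.

Start the re-extraction today, and alongside it make three to five mock applications to excised skin, processing immediately and counting the spatula separately. That separates undelivered dose from processing loss. If both checks show nothing, look at cage washes. In any repeat, trap expired air for all 48 hours, using isopropanol for volatiles, then 1 N sodium hydroxide for CO₂.

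Label found on the spatula, covers or swabs is unabsorbed, although correcting for underdosing would raise 15% to about 18%. Exhaled label counts as absorbed, which matters with a gap as large as your absorption figure. If the gap remains, repeat or report 15% as a lower bound, with a conservative ceiling of 37% including skin and missing label.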